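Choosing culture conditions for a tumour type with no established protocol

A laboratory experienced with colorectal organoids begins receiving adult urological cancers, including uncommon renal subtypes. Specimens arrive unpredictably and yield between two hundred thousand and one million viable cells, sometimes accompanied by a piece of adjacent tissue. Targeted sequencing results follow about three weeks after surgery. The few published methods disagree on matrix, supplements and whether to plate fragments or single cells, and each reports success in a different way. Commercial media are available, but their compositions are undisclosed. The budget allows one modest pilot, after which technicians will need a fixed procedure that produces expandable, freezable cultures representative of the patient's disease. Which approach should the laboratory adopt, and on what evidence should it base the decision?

The laboratory should run a small split-specimen pilot and adopt the condition that most often yields genetically confirmed tumour after passage and thawing. Growth alone is misleading, because normal kidney and prostate epithelium often outgrow their cancers, particularly in rich, colorectal-style media.

1. Use about eight to twelve specimens, assessing renal and urothelial cases separately. Reserve tissue or a pellet for DNA, and freeze spare viable material.
2. Compare three media in one basement membrane matrix: a published tissue-specific formulation, the same without Wnt agonists, and a simple medium with 5 to 10% serum. For renal cases, the second should lack both R-spondin and A83-01, which help normal kidney but are generally dispensable for the common renal carcinomas. Keep EGF, which most need. Plate small clusters at roughly 20,000 cells per 30 µL dome in duplicate, with 10 µM Y-27632 initially. This fits even the smallest specimen.
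3. Use larger specimens to test fragments or adherent culture. Grow adjacent tissue whenever available, since it shows what normal overgrowth looks like. Where cells allow, withdraw each factor singly from tumour and normal cultures in parallel, because driver mutations can mislead about dependence. Compare counts and morphology with complete medium at two weeks, drop factors that help only normal cells, and check the combined omissions over several passages.
4. Keep every condition, including slow ones, until sequencing arrives. Then test for patient-specific variants at about passages two and five. Use shallow whole-genome sequencing when the panel is uninformative, as it often is for chromophobe carcinoma.
5. Define success beforehand as retained tumour alterations at high purity, compatible histology, enough cells to bank three vials, and regrowth after thawing. Count every specimen received in the denominator.

The fixed procedure should specify the best medium for each broad tumour group, one fallback, early freezing and a genetic check before release. If results are close, routinely plating two conditions is safer than declaring a winner from a few cases. Rare subtypes will remain provisional, so outcomes should be reviewed every twenty specimens or so.

A commercial medium is reasonable if it passes the same test and convenience matters, but an undisclosed recipe is hard to adjust when normal cells dominate. Where no condition maintains tumour, short-term fragment cultures suit immediate experiments, while xenografting through a collaborator offers another route to expansion for aggressive cancers.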